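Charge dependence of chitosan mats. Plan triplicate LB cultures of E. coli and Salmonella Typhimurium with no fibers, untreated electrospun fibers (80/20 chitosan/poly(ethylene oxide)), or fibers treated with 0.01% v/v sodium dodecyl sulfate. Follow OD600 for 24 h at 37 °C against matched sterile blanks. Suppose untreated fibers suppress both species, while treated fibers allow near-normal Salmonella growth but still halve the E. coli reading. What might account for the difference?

Chitosan's protonated amines bind the negatively charged bacterial surface and disturb the outer membrane. Dodecyl sulfate pairs with those amines, so the treatment should weaken that action, as your Salmonella result suggests.

Could the detergent itself be holding E. coli down? Taking 0.01% as roughly 0.1 g/L gives about 0.35 mM, and the free concentration will be lower after binding to chitosan and any rinsing or dilution. Both species normally grow in LB containing a hundred times that much, because their outer membranes and efflux pumps protect them. Halving growth would require an unusually sensitive strain, such as a deep-rough or efflux mutant, or strong sensitisation by chitosan. Direct lysis is therefore unlikely, and an SDS-only culture would check it cheaply.

The treatment may also leave some charge unmasked. Chitosan carries roughly 5 mmol of amine per gram, so a millilitre of that solution could pair with the amines in less than 0.1 mg. Swelling and dissolution of the poly(ethylene oxide) can expose more during incubation. Residual charge could easily matter, so you can't assume that the remaining activity is charge-independent.

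Finally, your sterile blanks correct for shed material but not for bacteria sticking to fibers or settling in clumps. Half the E. coli would need to leave suspension to explain the entire reading. That is less likely in a dense culture with partly masked fibers, though viable counts from broth and mat would distinguish capture from inhibition.

The likeliest explanation is a real difference in susceptibility. Masking lowers the mat's activity below what is needed to restrain Salmonella, while your E. coli strain remains sensitive to what is left, plausibly because of differences in lipopolysaccharide and surface charge. That supports a role for charge against both species. Additional actions, such as metal chelation, remain possible, and an SDS titration alongside zeta potential measurements would show whether E. coli inhibition disappears as the charge does.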